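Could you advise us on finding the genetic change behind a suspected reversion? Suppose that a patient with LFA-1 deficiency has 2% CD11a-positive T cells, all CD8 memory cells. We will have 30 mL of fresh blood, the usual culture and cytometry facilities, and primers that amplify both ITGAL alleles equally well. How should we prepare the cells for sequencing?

Allele dropout would be the usual concern, but your primers take care of that. I would think more about the fact that your target is a small minority with a different history from its neighbours. Whenever a mixture is grown, each member's share changes according to how well it multiplies, so making more material can remove the part you wanted.

Your minority is the revertant memory population. In LFA-1 deficiency, these cells can fail to divide with either PHA or CD3/CD28, while deficient T cells grow normally. The evidence comes from few patients, and the suggested reason, terminal differentiation, is unproven. If yours behave this way, a 20-fold expansion of the others would leave about 0.1% revertants. Ordinary sequencing would show only the inherited mutation, and you might dismiss a real reversion.

Expect revertants to all but vanish from a line, and take your DNA from uncultured blood. Sort CD11a-positive and CD11a-negative T cells on the day of collection, and sequence both fractions directly. Look for compensatory changes that restore the reading frame as well as a return to the normal sequence. Use an extraction suited to small numbers, because you cannot count on growing the positive fraction even once it is pure.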